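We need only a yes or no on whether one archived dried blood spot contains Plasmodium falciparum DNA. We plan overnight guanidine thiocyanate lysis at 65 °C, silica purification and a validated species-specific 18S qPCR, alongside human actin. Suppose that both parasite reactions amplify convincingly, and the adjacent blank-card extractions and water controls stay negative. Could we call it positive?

Best answer. Most people would ask about laboratory contamination, but your clean extraction blanks and water controls address that.

The very long incubation is more interesting, because treatment beyond an optimum can reduce the product you want. For reasons nobody has established, overnight lysis in this buffer can make sparse parasite DNA undetectable even while actin improves. That is why people seeking scarce parasites lyse for one to two hours and optimise on the parasite target.

To change a yes-or-no answer, though, the loss has to take the signal below detection, and in your supposed result it hasn't. You might have lost much of the target, but losing DNA cannot create a specific signal, and you aren't estimating density. Go ahead and report the spot as positive for P. falciparum DNA, with no repeat extraction needed.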